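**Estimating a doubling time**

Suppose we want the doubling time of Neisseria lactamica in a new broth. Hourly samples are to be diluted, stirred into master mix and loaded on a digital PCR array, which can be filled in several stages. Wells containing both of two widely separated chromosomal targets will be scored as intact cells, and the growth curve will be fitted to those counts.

The curve requires cells to stay whole until partitioned. PCR reagents lyse the related N. gonorrhoeae, and even brisk mixing leaves some exposure. Should N. lactamica respond similarly, its targets could separate and cells go uncounted. Load the cells in fresh medium, then the PCR mix, then immediately the oil. This order works for gonococci, without necessarily improving on a fast premix. Compare both orders on replicate, equal portions of one culture, where fewer double positives or more single positives after premixing indicate distortion. For the hourly samples, load the cells first.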